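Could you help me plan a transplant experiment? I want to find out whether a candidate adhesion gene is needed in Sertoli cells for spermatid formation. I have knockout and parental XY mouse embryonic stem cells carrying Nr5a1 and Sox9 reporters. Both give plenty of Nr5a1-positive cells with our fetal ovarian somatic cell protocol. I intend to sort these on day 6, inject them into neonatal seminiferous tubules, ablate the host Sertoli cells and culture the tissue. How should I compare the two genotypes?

Transplanting those cells could make both genotypes fail for reasons unrelated to your gene. That protocol gives Foxl2-high, Amh-poor ovarian-like cells even from XY lines, so redirect them first.

Leave the early steps alone, including CHIR99021. On day 4 after aggregation, switch to 20 μM IWR1, a WNT inhibitor, with 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably in 10% KnockOut Serum Replacement. Although BMP favors the ovary in embryos, functional Sertoli-like cells form in its presence.

Wait until about day 8, then sort Nr5a1-high, Sox9-high, PDGFRα-negative cells. For each genotype, check that Amh rises and Foxl2 falls against a culture without IWR1. If only the knockout fails here, investigate a differentiation defect before grafting.

Inject equal cell numbers, ablate the host Sertoli cells and culture for five to seven weeks. Score spermatids only within donor-lined tubules, and record engraftment separately. Do not expect mature sperm. Functional evidence rests on one line, so your parental cells must support spermatids before a knockout failure means anything.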